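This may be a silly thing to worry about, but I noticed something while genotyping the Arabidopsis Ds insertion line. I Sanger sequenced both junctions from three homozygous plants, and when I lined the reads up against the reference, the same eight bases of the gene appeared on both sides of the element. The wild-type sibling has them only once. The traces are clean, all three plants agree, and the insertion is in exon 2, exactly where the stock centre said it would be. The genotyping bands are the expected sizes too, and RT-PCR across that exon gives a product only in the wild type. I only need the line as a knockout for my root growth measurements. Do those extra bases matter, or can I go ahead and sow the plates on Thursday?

Go ahead and sow on Thursday. Those eight bases are the target site duplication, the normal signature of a Ds insertion. The transposase cuts the two DNA strands eight bases apart, and filling in the gaps leaves one copy on each side of the element. That is why your wild-type sibling has them only once.

They make no difference to the knockout, because the element itself interrupts exon 2. Your junction sequences and genotyping confirm its position, and the RT-PCR shows that the intact transcript is undetectable. Ds also stays put as long as the line carries no Ac transposase.

For the root measurements, use the wild-type sibling's progeny as your control, ideally from seed harvested at the same time as the mutant's. Sow both genotypes on each plate and note when they germinate, so that a late start isn't mistaken for slow growth.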